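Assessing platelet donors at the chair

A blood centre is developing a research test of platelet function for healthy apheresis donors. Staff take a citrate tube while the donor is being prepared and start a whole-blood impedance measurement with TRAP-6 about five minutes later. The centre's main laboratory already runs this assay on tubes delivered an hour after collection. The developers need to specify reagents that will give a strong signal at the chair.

Most people would copy the main laboratory's diluent, saline with 3 mM CaCl₂, to replace calcium bound by citrate. That choice suits blood aged 30–120 minutes. In five-minute-old blood, the response with calcium falls short of its rested value by nearly a third, whereas plain saline already delivers its full response and appears to give more aggregation. The chairside test should therefore use 154 mM NaCl alone, with its own validated cutoff. Because supporting evidence is limited, confirm the choice by dividing several donors' samples between both diluents at five and 30 minutes.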